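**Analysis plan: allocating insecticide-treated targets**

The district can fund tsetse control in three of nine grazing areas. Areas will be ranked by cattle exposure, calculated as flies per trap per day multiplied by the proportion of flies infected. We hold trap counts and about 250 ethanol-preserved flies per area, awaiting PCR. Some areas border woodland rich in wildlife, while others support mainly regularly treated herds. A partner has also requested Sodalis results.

**Material.** The infection term will come from head-plus-proboscis extracts. Parasite DNA from a meal reportedly clears from heads within a day but stays in abdomens for as long as eight. Whole-fly testing could therefore promote an area because its host animals are often infected, even if few flies are.

**Expected bias.** Residue contributes approximately the infected fraction of meals multiplied by days detectable, divided by days between meals. With 4% of meals infected and feeding every four days, that is up to 8% of abdomens versus 1% of heads. It varies with local hosts and will not cancel between areas.

**Assays.** Each extract will undergo ITS1 PCR for T. vivax, T. congolense and T. brucei, and haemolysin PCR for Sodalis. All are detectable in heads, including T. brucei despite its rarity in dissected glands.

**Ranking.** We will multiply catch rate by head positivity and report confidence intervals. This index does not establish transmissibility. Because the clearance times are provisional, we will recalculate rankings under longer residue windows and flag any that change.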